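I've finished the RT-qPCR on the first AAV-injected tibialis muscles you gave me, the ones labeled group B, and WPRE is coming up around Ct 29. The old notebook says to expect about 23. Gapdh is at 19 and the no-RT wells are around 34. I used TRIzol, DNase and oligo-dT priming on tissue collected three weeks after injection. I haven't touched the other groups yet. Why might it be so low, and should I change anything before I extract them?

First check what group B received against the injection records. Six cycles is roughly 60-fold less, but that could be correct for a lower dose, different promoter or weaker capsid than the notebook used. Confirm that its WPRE variant matches your primers, too.

If the vectors are comparable, look at individual muscles. Scattered values suggest missed injections or sampling away from the injection site, while uniformly late ones suggest a weak vector lot or an assay difference. Rerun B alongside old positive cDNA, if available, and a plasmid dilution series, replacing the primers if efficiency is well outside 90 to 110%. Also check whether the notebook used DNase, since vector DNA could have contributed to its 23.

Your extraction looks fine. Gapdh at 19 is reasonable, the no-RT gap puts DNA at about 3% of the signal, and oligo-dT suits WPRE because it lies near the poly(A) tail. Three weeks is normally long enough.

Keep the other groups frozen until that plate is done, then use the same protocol, but powder each whole muscle frozen and save some for DNA. If the result remains unexplained, measure vector genomes, including in any leftover B tissue. Few copies point to delivery, while plenty point to poor expression.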